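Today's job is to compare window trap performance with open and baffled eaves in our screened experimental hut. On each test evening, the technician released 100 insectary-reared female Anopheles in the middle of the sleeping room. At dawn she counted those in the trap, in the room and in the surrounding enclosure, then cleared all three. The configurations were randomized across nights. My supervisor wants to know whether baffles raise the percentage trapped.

A trap's share of a hut's catch depends on the room count as well as its own. With wild mosquitoes, baffles may hinder entry and raise that share without adding captures. Reports on this conflict, so I would check the counts at any field site.

Ours, however, started indoors in known numbers, so baffles could not have kept them out. I will compare the proportion trapped out of those released as usual, using a binomial model that allows for variation between nights. A clearly higher percentage here means that the trap caught more.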